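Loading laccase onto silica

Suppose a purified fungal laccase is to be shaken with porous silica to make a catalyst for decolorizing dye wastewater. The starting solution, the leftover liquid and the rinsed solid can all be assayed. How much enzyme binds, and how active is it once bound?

The usual first move is to count missing activity as bound. For cation-tagged glycosyltransferases shaken fast with carboxylated cellulose at high loading, this roughly doubles yield and halves effectiveness relative to a protein balance. Laccase needs its own check, which a silica-free control cannot supply.

Measure dissolved protein and activity before and after loading, including rinses. Each yield is the fraction removed. If activity per milligram is unchanged, use either. If it falls, report both, label the activity yield apparent, and state protein-based effectiveness: the solid's activity divided by the product of bound protein and starting specific activity.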